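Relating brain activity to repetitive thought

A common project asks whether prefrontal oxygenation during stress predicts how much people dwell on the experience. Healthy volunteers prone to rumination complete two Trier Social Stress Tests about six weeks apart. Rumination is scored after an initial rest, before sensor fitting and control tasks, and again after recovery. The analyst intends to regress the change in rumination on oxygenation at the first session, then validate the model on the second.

Validation requires that the second session actually induces rumination. Reliable increases from the initial rest can all but vanish on repetition, even while heart rate and distress rise. About one in three such volunteers may finish reliably lower, yet the decline can precede the stressor. A sound predictor could therefore appear to fail.

Collect an additional rating immediately before stress, and examine change from both baselines within each session before fitting anything. If neither shows a second-session rise, that session offers a poor validation. Evidence for this pattern is limited, so pilot both sessions.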